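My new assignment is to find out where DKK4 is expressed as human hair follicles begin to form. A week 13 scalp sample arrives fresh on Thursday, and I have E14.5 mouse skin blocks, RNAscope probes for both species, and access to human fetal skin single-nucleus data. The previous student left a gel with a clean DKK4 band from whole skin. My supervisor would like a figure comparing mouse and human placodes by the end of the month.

I should design this around a blank human panel. Native human placodes express other WNT targets, yet DKK4 is expected to sit at background there and in the surrounding epidermis and dermis. The band doesn't change that, since endpoint PCR picks up transcripts too rare to see in sections.

First, I'll inspect raw counts and the fraction of placode nuclei positive. The enrichment score is average log2 fold change × (fraction positive in placode / fraction positive in interfollicular epidermis). Above 1.5 nominates a marker for staining. I expect almost no DKK4 counts.

Second, I must divide Thursday's sample before fixing it, because my most important control needs living tissue. One piece gets fixed immediately to show native expression. Scalp placodes appear around week 12, so the age is suitable.

Third, the other two pieces go on filters at 37°C in DMEM with 5% fetal bovine serum for about 20 hours. One receives 250 ng/mL WNT3A and 500 ng/mL RSPO2, and the other receives vehicle. Culture itself raises DKK4, so the vehicle piece can't represent native skin.

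Fourth, I'll stain for EDAR on the same or adjacent sections to find placodes and confirm RNA preservation. FGF20 or SHH would also work. I won't borrow KRT17, which isn't enriched in human placodes, or SOX2, which misses the earliest human condensates.

Fifth, I'll show four panels with species-matched probes. Mouse should be strong, uncultured human undetectable, vehicle weak and stimulated clearly increased.

If stimulated skin stains and native EDAR-positive placodes don't, I'll write "below detection". If stimulated skin is blank too, I'll troubleshoot the probe and stimulation before concluding anything.

The evidence behind my expectation is narrow, and these panels are my check. I'll compare equivalent placode stages and avoid inferring species differences from human nuclei versus whole mouse cells alone. A blank won't exclude trace expression, transient expression or a function.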